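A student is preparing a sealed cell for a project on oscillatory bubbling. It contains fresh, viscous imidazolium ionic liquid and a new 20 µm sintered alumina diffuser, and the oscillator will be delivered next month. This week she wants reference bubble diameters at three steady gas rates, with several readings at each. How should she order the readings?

**What would most people try first?**
They would run steady gas until bubble size levels off, then visit the three rates in random order.

**When does shuffling mislead in such a cell?**
It misleads when oscillatory runs are mixed in. Later steady bubbles can then be smaller, narrowing the apparent gap between modes.

**Does that affect her plan?**
No. The oscillator has not arrived, so every reading precedes any oscillation. She should randomize the rates as usual, let size settle at each, and finish the set before connecting the oscillator.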